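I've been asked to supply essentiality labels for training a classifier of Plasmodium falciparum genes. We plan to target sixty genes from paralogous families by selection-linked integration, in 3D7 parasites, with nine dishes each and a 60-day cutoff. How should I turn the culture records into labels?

My positive class is probably small, and would be recognised by something not working. Even occasional errors in a large class can swamp a small one. Plant genotyping software does this when it miscalls heterozygotes across many invariant sites and invents variants.

My invariant sites are the dispensable paralogues. Roughly one in six may yield no integrants despite nine selections, although that figure is loose. I could get ten false positives, outnumbering the real ones, and teach the classifier to recognise awkward loci.

So I'll label every failure "undetermined" and withhold it from training until independent genetics settles it. Verified disruptions that proliferate get "dispensable in vitro". I'll enter "essential" only where conditional excision, confirmed by PCR, stops proliferation over about four cycles while mock-treated controls grow.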